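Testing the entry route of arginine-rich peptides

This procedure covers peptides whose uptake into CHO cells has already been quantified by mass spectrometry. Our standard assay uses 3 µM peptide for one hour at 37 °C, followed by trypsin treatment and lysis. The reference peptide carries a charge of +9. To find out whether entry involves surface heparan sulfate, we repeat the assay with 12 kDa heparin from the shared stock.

1. Calculate R = peptide µM × heparin kDa ÷ heparin µg/mL, because binding depends on molar amounts.

2. Estimate each chain's capacity as n = 55 ÷ peptide charge, here about 6. When R exceeds n, heparin may multiply uptake instead of blocking it, probably through endocytosis of aggregates.

3. Always titrate across n before planning replicates, here with 0, 1, 3, 6, 18 and 60 µg/mL. Low doses sometimes inhibit too, and findings vary between labs, so R cannot tell you the direction.

4. Take competition controls from R ≤ n/3, here 18 µg/mL upward, because excess chains favour inhibition.

5. Examine peptide alone and low-dose and high-dose mixtures by dynamic light scattering. Leave mixtures unspun and unfiltered to retain particles.

6. Retest enhancing doses at 4 °C beside a chilled peptide-only control. With endocytosis blocked, expect inhibition.

7. Try a 20-sugar fragment, since chains that form no aggregates should give no boost.

8. Report probable aggregate endocytosis if steps 5 to 7 agree. Confirm the entry route in heparan sulfate-deficient cells, because a rise does not exclude it.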